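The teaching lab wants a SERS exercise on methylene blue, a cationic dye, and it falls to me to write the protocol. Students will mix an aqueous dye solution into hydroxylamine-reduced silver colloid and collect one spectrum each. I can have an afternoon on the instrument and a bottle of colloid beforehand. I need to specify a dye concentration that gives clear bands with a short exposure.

I should scan the dye concentration and let the measured SERS signal set the dose. Simply prescribing a generous amount assumes that more analyte gives more signal, and on a colloid that can fail. Berberine on this type of silver, with no aggregating agent, is strongest near 1 µM and weaker at 10–100 µM. Whether other cations behave that way is not established, so I can't borrow that optimum for methylene blue.

I'll prepare a series spanning several orders of magnitude and add each solution to fresh colloid in the same proportion. Everything will come from one batch and be read at the same time after mixing, since signals can fade unequally at different doses. Then I'll plot the area of one resolved dye band against final concentration.

Calculating monolayer coverage won't replace this, because it can miss a peak, and the aggregate extinction band is not an established predictor. The protocol will specify whichever concentration gives the largest band area, even if it is one of the more dilute ones.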